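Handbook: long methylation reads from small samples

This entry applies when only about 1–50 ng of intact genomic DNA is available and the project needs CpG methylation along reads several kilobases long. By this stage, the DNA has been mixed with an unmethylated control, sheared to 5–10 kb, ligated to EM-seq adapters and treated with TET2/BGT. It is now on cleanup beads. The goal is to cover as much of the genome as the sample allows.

1. Elute in 6.6 µL to leave room for formamide. Concentrate any larger eluate in full, since discarding some discards unique molecules.
2. Mix in 13.4 µL formamide, making about 67%. This lowers the melting temperature enough to permit gentler heating.
3. Hold at 80 °C for 10 minutes, then chill at once to limit reannealing. The usual 20% at 85 °C gives less library and apparently more duplicates, probably because heat breaks long strands. Further PCR cannot restore them.
4. Add the deamination reagents directly, to 100 µL. APOBEC tolerates the remaining 13.4% formamide, so no cleanup is needed beforehand.
5. After deamination, purify and amplify with KOD One, which copies long templates containing uracil.
6. Use 0.82–0.9 volumes of ProNex beads to remove short products.
7. Check the unmethylated control, because unconverted cytosines read as methylated. Judge duplicates and CpG coverage at equal depth, since both depend on read count.

These settings rest on limited evidence. With a different enzyme formulation or smaller reaction, first try both conditions on a split sample with equal PCR cycles.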